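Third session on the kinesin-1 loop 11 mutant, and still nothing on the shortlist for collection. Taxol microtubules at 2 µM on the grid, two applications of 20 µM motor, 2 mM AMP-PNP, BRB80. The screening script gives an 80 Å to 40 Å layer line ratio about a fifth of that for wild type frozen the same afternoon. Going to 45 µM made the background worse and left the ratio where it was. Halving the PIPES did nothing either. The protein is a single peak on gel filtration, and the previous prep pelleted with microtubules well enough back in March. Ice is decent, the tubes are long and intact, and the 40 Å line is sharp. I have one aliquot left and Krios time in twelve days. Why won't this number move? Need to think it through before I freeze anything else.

My best bet is bound but wobbling heads, since more motor and less salt changed nothing. The 80 Å line reflects order as well as occupancy, even divided by the 40 Å line.

That's unproven, so before thawing I'll align and average existing segments without selecting for decoration, then compare total density outside the wall with wild type and bare microtubules. Substantial density means disorder: return to 20 µM and try a short collection, though resolution may be poor.

Very mobile heads can vanish from averages, gel filtration doesn't show activity, and March's pelleting was another prep. So I'll thaw once, snap-freeze small portions, and pellet 2 µM motor with and without 5 µM microtubules in grid buffer, comparing AMP-PNP with apyrase alongside wild type.

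- If it stays soluble or pellets alone, I'll repurify, so I should start backup cultures today.
- If it binds only with apyrase, the mutation probably weakens the AMP-PNP state, and I'll freeze nucleotide-free.
- If it binds in both but walls look bare, I'll try shorter blotting or mild crosslinking.

Without usable motor density by day nine, I'll swap the slot.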